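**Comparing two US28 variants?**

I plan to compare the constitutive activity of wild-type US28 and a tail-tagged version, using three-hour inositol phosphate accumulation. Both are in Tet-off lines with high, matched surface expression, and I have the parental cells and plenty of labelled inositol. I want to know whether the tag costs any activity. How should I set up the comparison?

**Best answer**

Unequal delivery to the surface would be most people's worry, but yours is matched.

You are, however, looking for a partial defect under very favourable conditions. Once output nears its limit, strong and weak performers converge. Weakly raft-associated proteins resist cold detergent just as normal ones do, and separate only at an intermediate temperature. Abundant receptor could similarly make a damaging tag look harmless.

US28 shows an apparent reserve without ligand, probably from downstream saturation: a tenth of the protein gives about half the signal, and undetectable amounts can signal strongly. Titrate both lines with zero and 1–1000 pg/ml doxycycline, subtract parental background, and plot signal against measured receptor. Compare them at matched expression where wild type is half maximal. A weaker variant should need more protein to reach that level.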